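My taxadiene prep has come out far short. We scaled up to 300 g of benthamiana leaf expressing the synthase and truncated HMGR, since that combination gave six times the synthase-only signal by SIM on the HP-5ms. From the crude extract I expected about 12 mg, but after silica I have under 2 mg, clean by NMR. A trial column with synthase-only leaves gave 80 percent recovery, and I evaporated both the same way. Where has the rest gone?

Most of it was probably never there. In benthamiana, truncated HMGR raises a host compound that elutes just before taxadiene on the HP-5ms and shares m/z 272, 257, 122 and 107, so SIM can count both as one peak. It also feeds the cytosolic pathway, which does little for a synthase that is still targeted to the plastid. If the sixfold increase came from that compound, your 12 mg was really 2 mg, and 80 percent recovery gives 1.6 mg, about what you have.

The quickest check is to run any retained crude in full scan beside your purified material. Look for the host compound's m/z 218, 203, 175 and 147, especially on the leading edge. Leaves expressing truncated HMGR alone are the decisive control, since a peak there cannot come from your synthase. If no crude remains, extract a few fresh leaves. Slow the ramp to 2 to 3 °C per minute, or change column, until the two peaks separate, then integrate only taxadiene. Check the calibration too, using your pure taxadiene and an internal standard, because crude matrix can inflate the response.

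If the crude really did contain 12 mg, the next suspect is the larger column. Oil from 300 g of leaf can overload silica and spread taxadiene into mixed fractions that you left out of the pool. It runs near the front in hexane, so check the earliest fractions and those on either side, then flush with 10 percent ethyl acetate. Confirm any hits by full scan, as the interfering compound could turn up here too. Rerun mixed fractions on 50 to 100 g of silica per gram of extract. Evaporation is less likely given your trial, unless this batch spent much longer dry under vacuum.

For a real increase, pair a plastid-targeted synthase with DXS and GGPPS. Truncated HMGR may help with both the synthase and GGPPS in the cytosol, without their transit peptides, but that design still needs the control without synthase. Compare these on a few leaves, quantifying the resolved taxadiene peak after a small silica plug, before scaling up again.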